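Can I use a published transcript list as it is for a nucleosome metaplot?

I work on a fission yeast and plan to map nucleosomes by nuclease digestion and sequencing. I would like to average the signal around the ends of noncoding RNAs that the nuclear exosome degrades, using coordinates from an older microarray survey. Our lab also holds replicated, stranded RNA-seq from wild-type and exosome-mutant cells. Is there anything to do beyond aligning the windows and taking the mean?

Best answer: Check which listed RNAs really accumulate in your mutant, and average those apart from the rest.

Scale both RNA-seq sets to equal depth, average the replicates and calculate (mutant + 1)/(wild type + 1) at every base. Use a hidden Markov model to call stretches elevated about twofold or more, leaving out structural RNAs and genotype differences. An entry passes when a same-strand call overlaps it by at least 25% of either length. Plot passing and failing entries around both ends, and compare their coverage and fold change.

A single mean hides who contributes to it. In the S288c budding yeast array catalogue of cryptic unstable transcripts, roughly a fifth of entries are missed by rrp6Δ RNA-seq, and they supply most of a mild 3′ nucleosome dip. If, as seems likely, many of them were wrongly classified, that dip belongs to other kinds of transcript. In your organism this is something to look for, so make both plots, describe the class from the passing entries, and distrust any feature found mainly among the failures.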